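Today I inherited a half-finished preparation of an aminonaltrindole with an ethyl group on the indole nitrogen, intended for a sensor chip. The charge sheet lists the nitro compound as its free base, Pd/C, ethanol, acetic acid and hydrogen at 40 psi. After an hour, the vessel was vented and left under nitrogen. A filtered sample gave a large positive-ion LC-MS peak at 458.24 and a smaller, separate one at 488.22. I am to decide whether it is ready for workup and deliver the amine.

A hasty sign-off would call this finished because the largest peak has the right mass, and would leave starting material in the product. The amine should be at 458.24. The other ion is about 29.97 higher, which is just the difference between a nitro group and an amino group.

A heavier peak after this kind of reduction does remind me that phenolic morphinans can become chlorinated over Pd/C when HCl is used to dissolve them. That would add 33.96 and put a roughly 3:1 pair near 492.2 and 494.2. But the sheet specifies free base, ethanol and acetic acid. Nothing charged supplies chlorine, including the substrate's form, so that problem does not arise here. I can read this as incomplete conversion and carry on with the existing procedure.

1. I will check the seals and agitation, purge the vessel, and restore hydrogen to 40 psi.
2. After another half hour, I will vent, flush with nitrogen and filter a small sample for LC-MS.
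3. I will follow the nitro compound at 488.22 and the hydroxylamine at 474.24. Both need to disappear, since losing the precursor alone does not prove that reduction is complete.
4. I will also watch for a separately eluting peak at 460.26. That would suggest over-reduction, and it is my reason for sampling regularly instead of leaving the vessel overnight.
5. If conversion stops advancing, I will add fresh wet Pd/C under nitrogen and resume.
6. Once the reaction is complete, I will purge with nitrogen, filter through Celite and rinse with ethanol. The spent catalyst will stay wet and go into its designated waste container.
7. I will concentrate the filtrate, remove residual acetic acid so that it cannot interfere with coupling, and purify as needed.

After routine LC-MS and proton NMR confirm the product, I can hand it over for attachment to the chip.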